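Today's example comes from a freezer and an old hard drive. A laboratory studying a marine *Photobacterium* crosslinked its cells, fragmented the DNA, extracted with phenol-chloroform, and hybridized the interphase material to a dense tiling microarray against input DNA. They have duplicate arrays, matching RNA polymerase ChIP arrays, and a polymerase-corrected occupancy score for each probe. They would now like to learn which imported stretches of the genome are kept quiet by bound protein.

Each probe's ratio arises from a physical separation. A fragment contributes to the sample channel only if it collects between the two liquids. Some protein-DNA complexes are depleted from that layer, so heavily coated DNA can give a low ratio. This happens in the tube, whether a scanner or a sequencer comes afterwards.

Consider *Vibrio cholerae*. Its AT-rich, imported regions that overlap H-NS binding often form long valleys. Its hills are silent too, but are GC-richer and enriched for metabolic genes. Collect only the bright probes and you may get a believable list that omits much of what you wanted, however low you set the cutoff.

So search in both directions. Express the scores as robust z-scores and smooth over 256 and 512 bases, widening these starting values if probes are sparse. Begin a domain wherever the broader track's median over at least 1,024 bases beats the narrower track's 90th percentile. Grow it while the median stays above that level, never past a zero crossing. Now multiply by minus one, calculate fresh thresholds, and build a second, separate list.

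Next, find every valley in the uncorrected interphase-to-input ratios. It must already be there, since subtracting polymerase can dig valleys at busy genes. For either list, demand low polymerase signal, agreement between arrays and good input intensity. Treat cross-hybridizing probes as missing.

Before selecting anything by composition, compare each list with the rest of the genome for AT content, mobile elements and known binding sites, shuffling intervals of the same lengths. Look also at the sign of any island known to be silenced.

Keep both lists as candidates. Where the depleted complexes go is unproven, and the H-NS link rests largely on binding data from a different strain. To settle it here, map the silencer by ChIP, or delete it and look for increased transcription domain by domain.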